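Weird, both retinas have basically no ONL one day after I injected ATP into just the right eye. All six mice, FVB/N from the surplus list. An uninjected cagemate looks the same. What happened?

Almost certainly, they had no ONL to begin with. FVB/N mice are homozygous for Pde6b rd1 and lose nearly all their rods by three to four weeks of age, which explains both the left eyes and the cagemate. This cohort can't tell you whether the ATP worked.

For the next attempt:

1. Switch to C57BL/6J, or BALB/c if you need an albino. Avoid C3H, CBA/J and SJL (also rd1), and C57BL/6N (rd8).
2. Take a baseline OCT, especially with surplus mice. Expect a central ONL around 50 to 60 µm thick.
3. Inject pH-matched vehicle into the fellow eye and image on days 1, 3 and 7, since thinning takes days.

If you need confirmation for your records, genotype an ear punch for rd1.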